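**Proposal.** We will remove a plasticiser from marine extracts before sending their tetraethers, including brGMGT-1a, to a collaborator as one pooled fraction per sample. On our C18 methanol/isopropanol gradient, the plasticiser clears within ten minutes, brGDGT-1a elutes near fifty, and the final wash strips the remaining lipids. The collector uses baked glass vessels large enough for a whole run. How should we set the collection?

**Review.** One might fear picking up fresh plasticiser from the vessels, but baked glass answers that.

You are collecting a compound without its exact retention time, which invites borrowing an order from related molecules and inheriting their peculiarities. Isoprenoid behaviour would put brGMGT-1a a few minutes before brGDGT-1a, whereas it actually comes about 0.4 and 0.7 minutes afterwards, as a double peak. A narrow early cut would lose it.

For that error to matter, though, a fraction boundary must fall between the expected and true positions. You want everything together, and your contaminant is forty minutes away. Either order delivers brGMGT-1a to the same vessel. Send the first fifteen minutes to waste, collect everything from there through the wash, and dry it down as usual.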